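A dark clump of nuclei can be the most heavily infected spot in a dish. When a fluorescent reporter virus fuses and kills cells, their glow fades, and scoring by fluorescence calls them uninfected. A nuclear stain finds them.

Microglia, the brain's immune cells, can also disappear from view. After developmental loss of the actin regulator Arp2/3, some lose much of their identifying marker, CD11b, for unknown reasons. In both cases, selection by a marker misses the most affected cells.

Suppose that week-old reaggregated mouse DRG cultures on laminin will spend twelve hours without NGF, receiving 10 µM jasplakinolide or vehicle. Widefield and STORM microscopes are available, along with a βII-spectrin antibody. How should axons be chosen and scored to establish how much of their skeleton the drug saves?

Spectrin could itself be lost, and a vanished label removes its bearer from the sample. Bare axon stretches would be overlooked like the dark clumps or faint microglia, exaggerating protection. The resemblance implies no common mechanism.

For unknown reasons, this dose does empty some stretches while keeping most periodic. Withdrawal alone disorders spectrin but leaves coverage unchanged. Therefore select unbundled axons by βIII-tubulin, from about 3 mm out to 40 µm before the tip, because limited data show weak proximal periodicity even in healthy axons. Include both treatments with NGF present. Measure periodicity by STORM, and separately divide spectrin-positive centerline length by total tubulin centerline length in widefield images.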